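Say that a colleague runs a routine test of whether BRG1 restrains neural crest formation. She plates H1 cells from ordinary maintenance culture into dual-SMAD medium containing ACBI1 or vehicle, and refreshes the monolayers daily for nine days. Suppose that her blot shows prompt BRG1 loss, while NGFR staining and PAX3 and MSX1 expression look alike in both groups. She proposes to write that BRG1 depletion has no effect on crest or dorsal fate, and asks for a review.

The cells first meet the degrader on the day they meet the induction medium. In H1 monolayers, that schedule leaves crest and dorsal markers at baseline, while treatment begun one day sooner raises both. Her blot establishes that the compound works, but it cannot establish that depletion covered the sensitive period, which straddles the start of induction. Nine further days of dosing do not make up for the late start.

She should hold the conclusion and repeat the experiment with 0.5 µM ACBI1 added to the TeSR-E8 24 hours before plating. The compound should then be present at plating and in every daily feed. Vehicle should follow the same calendar, and her original schedule can run alongside to show the effect of timing.

On day 6 she should count cells that are positive for NGFR and negative for both SOX2 and PAX6, expecting around ten percent. She should then measure PAX3 and MSX1 on day 9 and base her statement about cell fate on the pretreated cultures.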